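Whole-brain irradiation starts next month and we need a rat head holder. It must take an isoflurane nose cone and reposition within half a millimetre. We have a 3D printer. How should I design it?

I'd print a prone cradle with a bite bar inside a fixed nose cone, plus two blunt ear bars. The incisors set the lengthwise position and the ears control rotation, which makes half a millimetre realistic. Check your irradiator's clearance and beam directions first.

- Key the base to the couch with two dowel pins, and support the body level with the head.
- Use a carbon fibre or PEEK bite rod about 2 mm thick, with roughly 15 mm of lockable travel and a scale to allow for growth.
- Make the cone about 20 to 25 mm across inside for adults, with a silicone diaphragm, an inlet and a scavenging outlet. Typical maintenance is 1.5 to 2.5% isoflurane at 0.5 to 1 L/min.
- Make the ear bars from acetal rod, with scales. If you use lateral beams or many fractions, padded cheek supports below the field are gentler and keep the beam clear, but are less precise.
- Print in PETG, which tolerates alcohol wiping, with 0.2 mm layers and about 0.3 mm clearance on sliding parts. Keep anything in the beam solid and 1 to 2 mm thick, and use nylon screws to avoid metal artefacts.
- Leave room for a warming pad and a camera view of the chest.

To test it, remove and remount three rats five times each, scanning each time and measuring skull position against fiducials in the base. Aim for at least 95% of setups within 0.5 mm. A fresh cadaver is useful for early fitting. If pitch varies, add a padded bridge over the snout. If you still miss tolerance, image and shift before each fraction, or try a thermoplastic mask if you have no onboard imaging.

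Have your physicist check the dose with film in a phantom in the finished holder. Record each rat's bar settings, and print a spare before treatment starts.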